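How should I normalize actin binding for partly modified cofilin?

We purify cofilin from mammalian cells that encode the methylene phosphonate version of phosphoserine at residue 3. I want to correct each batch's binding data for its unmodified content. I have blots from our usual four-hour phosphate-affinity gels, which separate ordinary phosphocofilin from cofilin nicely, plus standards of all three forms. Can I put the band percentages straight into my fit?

Remeasure them first, or you may overestimate the unmodified content. Despite what its pKa implies, the phosphonate form can sit far above both other forms on Phos-tag gels, and four hours may blur it into the background. Stop as soon as that standard forms a sharp, distinct band, even though cofilin and phosphocofilin still overlap. Blot the full resolving gel and give your fit upper / (upper + lower) as the phosphonate fraction. Splitting the remainder requires a separate, longer run. This behavior is documented for few proteins, so verify the order with your standards.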